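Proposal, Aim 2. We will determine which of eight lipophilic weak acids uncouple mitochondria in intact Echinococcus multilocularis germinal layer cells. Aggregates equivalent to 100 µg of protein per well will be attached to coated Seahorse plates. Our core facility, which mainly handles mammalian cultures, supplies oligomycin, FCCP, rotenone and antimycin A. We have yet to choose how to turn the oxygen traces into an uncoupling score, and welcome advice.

Review. The undecided step is where a convention from another organism is likely to slip in. Standard scores often define the activity of interest as whatever a reference inhibitor removes. In material that does not respond to that inhibitor, the activity scores as nil, however vigorous it is. The facility's usual correction could thus leave you with near-zero denominators, and requiring the inhibitors to abolish each response could disqualify real uncouplers.

Your cells can be unmoved by rotenone plus antimycin A while remaining responsive to uncouplers, so their residual consumption must not be presumed non-mitochondrial. As this is an unexplained finding from a single laboratory, include a pilot against vehicle, testing the stocks on mammalian cells. If the parasite trace is flat, omit both injection and subtraction.

For the score, record baseline, add 1.5 µM oligomycin, then inject candidate, FCCP or matched DMSO into separate wells. Divide the rise at that injection by the rate immediately before it, which must be well above cell-free background. Titrate each acid separately, since its peak may lie several times above FCCP's. For confirmation, treat for one hour, starting at 10 µM, add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Accept compounds that both raise consumption and reduce fluorescence per unit area.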